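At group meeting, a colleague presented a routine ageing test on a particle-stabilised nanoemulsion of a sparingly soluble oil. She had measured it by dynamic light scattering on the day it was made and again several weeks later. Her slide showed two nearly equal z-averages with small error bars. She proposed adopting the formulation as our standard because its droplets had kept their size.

That decision needs the whole size distribution. With an oil that can ripen, droplets may grow and spread in size while the z-average scarcely responds, however small its error bars. She should compare fresh and aged samples by analytical centrifugation, which separates sizes before measuring them. On overlaid volume-weighted distributions, she should look chiefly for widening beyond replicate variation, and also for a larger mean or a second population. Meanwhile, a clear increase in her recorded polydispersity would indicate broadening. The two averages alone leave the question of coarsening open.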